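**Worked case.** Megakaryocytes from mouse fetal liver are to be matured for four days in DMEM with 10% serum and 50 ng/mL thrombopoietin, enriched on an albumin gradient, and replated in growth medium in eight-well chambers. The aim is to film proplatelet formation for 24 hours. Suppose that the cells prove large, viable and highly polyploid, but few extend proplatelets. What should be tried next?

**Solution.** The cells change tasks at replating, while their surroundings stay the same. An environment that encourages repeated DNA replication may leave little opportunity for a process confined to the interval before replication.

Here, high ploidy shows that the growth medium has done its job. Proplatelets, however, arise almost entirely in G1, and continued serum probably moves cells out of that phase. Blaming immaturity could waste days on longer cultures.

The next thing to try is serum withdrawal after enrichment, which can raise the 24-hour yield, probably through G1 arrest. Mature the cells as before, wash the gradient fraction gently without serum, and transfer it at once to warm, serum-free DMEM. The same switch can work for marrow cells, even without the hirudin that they usually require.

Because laboratories differ on the benefit, compare both media within each of three or more independent preparations, holding thrombopoietin constant. Image hourly and calculate 100 × proplatelet-bearing megakaryocytes / all megakaryocytes. Accept a higher percentage only if viability and absolute counts exclude a simple loss of round cells.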